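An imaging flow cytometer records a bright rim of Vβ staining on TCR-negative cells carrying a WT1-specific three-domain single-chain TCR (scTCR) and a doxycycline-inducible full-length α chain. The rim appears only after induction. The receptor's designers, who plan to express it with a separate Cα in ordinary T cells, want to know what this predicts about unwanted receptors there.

Such rims arise because an otherwise partnerless α lends the scTCR its constant domain. Rescue therefore tracks available α. In engineered T cells, β captures α and supplied Cα occupies the scTCR, so only mispairing that survives competition should count against it. Add an unrelated full-length β of another Vβ family and remeasure Vβ. Then silence the scTCR's binding with a CDR3α mutation that preserves expression, and supply intact parental α, β and Cα. Multimer binding above the mutant-plus-Cα background indicates Vα replacement. Evidence is limited, so confirm in primary T cells.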